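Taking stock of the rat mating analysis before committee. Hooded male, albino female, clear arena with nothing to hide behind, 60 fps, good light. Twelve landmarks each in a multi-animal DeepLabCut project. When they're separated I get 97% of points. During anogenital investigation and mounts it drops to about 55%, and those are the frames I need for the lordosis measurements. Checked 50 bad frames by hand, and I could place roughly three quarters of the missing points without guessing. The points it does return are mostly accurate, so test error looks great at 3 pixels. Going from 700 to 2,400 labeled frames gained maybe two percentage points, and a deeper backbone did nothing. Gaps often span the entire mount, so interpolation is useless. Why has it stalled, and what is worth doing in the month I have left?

It has most likely stalled at assembly, where detected points are grouped into animals and ambiguous ones get dropped. More labels and a deeper backbone do little for that, and your 3 pixel error only reflects points that were returned.

Confirm this today by running create_video_with_all_detections on a few mounts. If the missing landmarks appear, use the coat difference to bypass assembly: make a single-animal project with 24 landmarks, such as male_nose and female_tailbase. Convert your 2,400 frames by script, checking that the sexes were labeled consistently, and retrain your original backbone in week one. If the raw detections are missing too, use tighter, full-resolution crops and oversample mounts in that training run.

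Spend week two validating on held-out pairs, measuring coverage, error and sex swaps during mounts only. Single-animal mode returns every landmark, even hidden ones, and can misplace more of them, so count coverage for both models as the share of all landmarks placed correctly on the right rat. Recovering everything you could place by hand would give about 89% coverage, so that is your realistic ceiling. Prioritize her head, rump and tail base, since he will hide much of her back, and check the resulting angles against manual lordosis scores.

If it isn't working by then, use the tracks to find candidate mounts and score lordosis quotient and intensity (0 to 3) blind, measuring angles by hand at peak posture. That still gives your committee a defensible result within the month.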